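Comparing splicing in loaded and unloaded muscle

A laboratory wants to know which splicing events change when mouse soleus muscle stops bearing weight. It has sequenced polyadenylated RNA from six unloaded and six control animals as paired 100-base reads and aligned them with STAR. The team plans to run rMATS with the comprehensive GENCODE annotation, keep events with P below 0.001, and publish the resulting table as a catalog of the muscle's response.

The length of this table will depend on the annotation as well as on the muscle. rMATS builds event templates, each with two alternative paths, from annotated transcripts, and GENCODE includes many that soleus never makes. Such additions can substantially lengthen the significant list from the same reads. Some extra calls are real, while others describe structures absent from the sample, probably because an absent isoform borrows changing reads from expressed ones that share its exons or junctions. A strict cutoff cannot remove them all, since P measures evidence that counts changed and does not establish that both paths exist.

Proceed as follows.

1. Prepare a second annotation containing isoforms supported in either loaded or unloaded muscle. Prune gently, because omitting real isoforms loses real events.
2. Run rMATS with each annotation on the same BAM files. Realigning at this stage would introduce a second difference, as annotation also affects mapping.
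3. Match events by coordinates, allowing the two paths to exchange labels. Flag calls found only with the full annotation, but do not simply delete them.
4. Verify each path separately. This is the decisive step. The whole path should fit a transcript shown to be present by long reads or independent muscle data. Failing that, require split reads across every defining junction. A cassette exon needs the skipping junction and both inclusion junctions, because a summed inclusion count can conceal a zero. Pool all twelve animals so that a form confined to one group survives.
5. For each annotation, report the unsupported fraction, calculated as unsupported significant calls divided by all significant calls. Recalculate it at several minimum read counts.
6. Confirm the important events by RT-PCR.

Expect the full annotation to give more calls and a larger unsupported share. Evidence on the size of the effect is limited, and these checks have not been validated as a filter, so rely on the fractions you measure.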